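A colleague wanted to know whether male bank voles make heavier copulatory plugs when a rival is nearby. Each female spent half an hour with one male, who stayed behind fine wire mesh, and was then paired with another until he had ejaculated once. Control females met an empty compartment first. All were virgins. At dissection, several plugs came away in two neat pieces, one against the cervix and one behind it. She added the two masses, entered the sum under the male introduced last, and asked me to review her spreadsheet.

The first male stayed behind mesh, so each female received just one ejaculate. All the material recovered belongs to the male who mated, and my colleague's entries are correct.

A plug in two pieces causes trouble when two males have ejaculated into the same female. The break then need not follow the boundary between their contributions. In bank voles, the cervical piece can hold material from both, leaving only part of the second male's plug in the rear piece. Individual masses in such cases have to be entered as missing, and plug size estimated from single matings.

These trials already are single matings. A rival behind a barrier might influence how much the mating male deposits, which is the question being asked, but he adds no material of his own.

She should keep the summed mass for each divided plug, analyse those values alongside the intact plugs, and compare the rival and control groups as planned. The breaks call for no exclusions, isotope labelling or extra matings.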